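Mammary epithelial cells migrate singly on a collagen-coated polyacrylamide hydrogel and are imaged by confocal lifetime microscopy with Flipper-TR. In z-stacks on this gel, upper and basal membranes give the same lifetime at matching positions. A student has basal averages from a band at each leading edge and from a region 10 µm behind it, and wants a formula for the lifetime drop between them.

A pixel collecting a fraction f of its light from upper membrane reads approximately τ = τ_basal + f·Δ, where Δ is the upper-minus-basal offset. On glass, Δ is about 0.25 ns and f rises at the outline, which probably creates the narrow rim that inflates edge readings there.

On this gel, the two membranes read alike. Thus Δ = 0, and the mixing term vanishes whatever f is. Ordinary subtraction applies:

Drop = mean τ(edge band) − mean τ(inner region)

Calculate this for each cell using the existing regions, and report it in nanoseconds.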